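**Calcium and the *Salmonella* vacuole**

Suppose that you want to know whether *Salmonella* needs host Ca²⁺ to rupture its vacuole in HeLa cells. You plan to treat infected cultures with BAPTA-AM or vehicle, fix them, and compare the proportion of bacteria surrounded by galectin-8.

Immunostain galectin-3 alongside galectin-8, because the chelator could remove your marker without protecting the vacuole. In human macrophages infected with *Mycobacterium tuberculosis*, 50 μM BAPTA-AM abolishes galectin-8 recruitment to phagosomes that remain damaged and still recruit galectin-3. That effect is unproven for *Salmonella*, so check whether treatment strips galectin-8 from galectin-3-positive vacuoles. If both markers fall, measure leakage directly before claiming protection. Start by reading damage from galectin-3 in both groups, even though it can miss damaged compartments, and report galectin-8 as a separate result.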